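Does a phage that makes no plaques fail to reproduce? Not always. To form a visible plaque in a bacterial lawn, it must also spread through agar, and some that can't will multiply in broth. Any assay with such an added hurdle misses genuine activity. I thought of this on reading your proposal.

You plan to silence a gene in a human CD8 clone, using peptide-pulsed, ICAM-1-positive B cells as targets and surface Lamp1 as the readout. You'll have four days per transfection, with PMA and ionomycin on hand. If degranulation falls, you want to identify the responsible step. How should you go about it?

Lamp1 is your plaque, and adhesion may be your agar. If you simply add the drugs and see no rescue, you could blame granules that are quite capable of fusing.

In mouse cells, the drugs bypass TCR signalling, yet strong secretion can still need integrins to grip the target, even when CD69 is normal. Other labs' experience is mixed, so treat this as something to check in your clone. Compare no stimulus, drugs, targets, and both, including 10 µg/mL LFA-1 blocker and isotype. If silencing spares a clear drugs-only response but removes the target increment, suspect contact. Count conjugates among all T cells, and test ICAM-1 adhesion and pulling, before you take up granule transport or fusion.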